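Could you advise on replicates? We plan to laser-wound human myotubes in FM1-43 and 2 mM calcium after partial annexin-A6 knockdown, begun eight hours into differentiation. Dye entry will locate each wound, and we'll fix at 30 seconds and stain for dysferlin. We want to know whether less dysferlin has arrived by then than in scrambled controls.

Brief dye recordings can mislead when early progress is taken for eventual success. Similarly, a protein-destroying cullin complex can assemble normally yet fail to clear its target.

After partial knockdown, about half of FM1-43 traces can be unclassifiable, hiding failed repair. Results vary between labs, so anyone claiming repair should check on gridded dishes which cells remain an hour later.

Your dye, though, only marks the hole. Some cells may well be destined to die, but that can't change how much dysferlin had arrived at fixation. Go ahead with, say, five independent differentiations, each with its scrambled control. Measure dysferlin at every wound, and compare the groups using differentiations as your replicates.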